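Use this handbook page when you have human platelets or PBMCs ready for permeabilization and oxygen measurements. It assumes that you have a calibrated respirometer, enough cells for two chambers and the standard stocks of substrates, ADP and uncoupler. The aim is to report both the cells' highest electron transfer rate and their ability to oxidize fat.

Respiration plateaus arise as successive fuels accumulate in the chamber, but an extra fuel can lower the rate.

1. Measure electron transfer capacity with pyruvate, malate, glutamate, succinate and titrated uncoupler. Omit octanoylcarnitine, because 0.5 mM can inhibit uncoupled respiration in these cells.
2. Give a second, coupled chamber ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c. Subtract the low-malate flux from the final flux to isolate fat oxidation.
3. Compare octanoylcarnitine with vehicle in spare uncoupled samples, because evidence for the inhibition is sparse.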